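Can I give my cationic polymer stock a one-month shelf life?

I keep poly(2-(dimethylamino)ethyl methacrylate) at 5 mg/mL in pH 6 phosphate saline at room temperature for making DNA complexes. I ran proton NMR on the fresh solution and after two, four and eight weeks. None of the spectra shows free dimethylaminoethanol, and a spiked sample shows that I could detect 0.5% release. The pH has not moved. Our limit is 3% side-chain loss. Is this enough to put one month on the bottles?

Compare your last measurement directly with the specification, since it was taken under the real storage conditions and beyond the date you want. Less than 0.5% release at eight weeks comfortably supports a 3% limit at one month.

There is a similarly named polymer that needs much more care. Poly(2-(dimethylamino)ethyl acrylate) loses side chains quickly for about a day and then more slowly, and mild acid protects it far less than a tenfold change per pH unit would imply. Tight limits for that material often amount to days and require early and late rates measured at the storage pH.

Yours is the methacrylate. With the extra backbone methyl group, the polymer is much more resistant to hydrolysis, and the acrylate's rate constants do not apply. Your flat spectra are what one would expect. Nor could an early burst be hiding between samples, because released alcohol would still be in the solution at two weeks.

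You can finish in the usual way.

1. Confirm that the spectra were acquired with the same settings as the spiked sample, so that its detection limit applies to all of them.
2. Record each result as less than 0.5% released, rather than as zero.
3. Record the concentration, buffer, pH, container and temperature that the claim covers.
4. Label the bottles for one month from dissolution. You need no kinetic fit, because that date falls within the period you observed.
5. Keep a portion of the next batch for a month, and check its spectrum and pH as routine confirmation.

The spectra address chemical loss of side chains only, so continue your normal precautions against microbial growth and discard any cloudy stock. If you later change the formulation substantially or store it warm, repeat the check. For the solution you describe, go ahead with one month.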